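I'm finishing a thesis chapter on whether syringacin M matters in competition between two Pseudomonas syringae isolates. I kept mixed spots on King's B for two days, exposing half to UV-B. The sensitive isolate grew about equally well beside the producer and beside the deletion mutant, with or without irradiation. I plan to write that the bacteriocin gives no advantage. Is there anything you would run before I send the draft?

Run one cycle of drying and regrowth first. Syringacin M has no known dedicated lysis gene, so even induced cells probably keep it inside. Your sensitive isolate may hardly have met the protein. Drying kills most producers and frees it.

Spot 5 µL of each 1:1 mixture, at OD600 0.01, onto filter discs on King's B topped with 0.5% agar containing 1 mM CaCl₂. After 16 hours at 28°C, lift the discs into an empty dish and leave it uncovered for 4 hours at room temperature in a sealed box holding saturated MgCl₂. Lay them, unrinsed, on fresh plates and return them to 28°C until hour 48. Counting straight after drying would be too early.

Report log10(sensitive CFU with mutant / sensitive CFU with producer) for dried discs and undried controls. Expect a positive value only for the dried set.

This behaviour is established for only one pairing. If yours stays negative, confirm that drying cut producers about 100-fold, then immunoblot cell-free disc washes for tagged bacteriocin.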